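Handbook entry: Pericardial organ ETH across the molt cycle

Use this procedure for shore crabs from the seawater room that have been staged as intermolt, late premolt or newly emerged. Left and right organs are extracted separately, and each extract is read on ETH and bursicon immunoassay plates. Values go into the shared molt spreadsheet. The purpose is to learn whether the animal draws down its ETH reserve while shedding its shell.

The usual calculation, 1 − after/before with steady bursicon as reassurance, confuses torn organs with emptied ones. ETH is concentrated on the anterior and posterior bars, and losing these can imitate roughly 95% depletion.

1. Double-label whole mounts first. A recovery control must lie where ETH lies, so organ-wide peptides such as bursicon and CCAP do not qualify.
2. **Score both bars before every extraction.** They are hardest to recover around the molt, so damage biases the stage comparison.
3. Discard incomplete organs without reference to assay values, and log discards by stage. Discarding low readings could hide real emptying.
4. Assay some intermolt organs whole and their partners trimmed. This shows what dissection alone can do.
5. Compare intact organs from just before and after shedding, quoting amounts per organ. Stain spares to distinguish emptied terminals from missing ones.
6. Measure staged hemolymph, with HPLC confirmation, because this tests release directly. Multiply nM by ml to see whether the stored pmol could supply the peak, remembering that this ignores clearance.
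7. Enter unscored samples as amounts recovered, without a percentage, because missing tissue could explain any decline.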